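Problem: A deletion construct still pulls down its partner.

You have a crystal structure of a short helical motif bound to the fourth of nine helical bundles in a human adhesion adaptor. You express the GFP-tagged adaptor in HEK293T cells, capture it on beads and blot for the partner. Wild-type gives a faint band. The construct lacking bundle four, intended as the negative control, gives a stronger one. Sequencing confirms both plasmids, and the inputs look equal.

Possible cause: Wild-type may be folded shut, with most of its binding sites masked. Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. Removing bundle four loses one site but may uncover others that more than replace it. Your structure can still be right.

What to do: First check whether bundle four adjoins a known autoinhibitory contact. Then repeat the comparison at least three times, normalising to captured bait. Include GFP alone, because a wild-type signal near background makes fold changes unstable.

Replace the motif's most buried hydrophobic residues with alanine. This is the better negative control, and it should also abolish the gained binding.

To find other sites, model the motif against each bundle in AlphaFold Multimer, trusting the ranking only if a known binder and non-binder separate. Pull down with short fragments covering the candidates, bundle four and a predicted non-binder. Binding to separate fragments supports additional sites.

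Opening remains a hypothesis until you test an independent activating mutation with and without the deletion.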